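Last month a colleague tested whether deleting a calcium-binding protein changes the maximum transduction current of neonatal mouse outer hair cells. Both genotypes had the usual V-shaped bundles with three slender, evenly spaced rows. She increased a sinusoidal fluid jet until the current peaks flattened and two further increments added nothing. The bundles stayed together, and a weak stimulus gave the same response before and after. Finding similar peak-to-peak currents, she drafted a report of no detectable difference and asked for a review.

The measurement supports her wording. The question to ask of a null result like this is whether the stimulus could have missed current in one genotype. That can happen when bundles have surplus, thickened or crowded rows, which may respond poorly to a moderate jet and separate under a strong one. Those bundles call for a safe amplitude, an excitatory step between identical bursts, and a ratio of the second response to the first.

Her bundles, however, have normal architecture in both groups. They also reached flat peaks without separating, and the unchanged weak response argues against damage or rundown. The sinusoid was sufficient, and there is no reason to repeat the work with an offset.

She should go ahead and average the saturated peak-to-peak responses for each cell, then compare genotypes at matched ages and cochlear positions, allowing for multiple cells per animal. A confidence interval will show how large a difference remains compatible with the data. With that interval and a representative amplitude series included, the report is ready.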